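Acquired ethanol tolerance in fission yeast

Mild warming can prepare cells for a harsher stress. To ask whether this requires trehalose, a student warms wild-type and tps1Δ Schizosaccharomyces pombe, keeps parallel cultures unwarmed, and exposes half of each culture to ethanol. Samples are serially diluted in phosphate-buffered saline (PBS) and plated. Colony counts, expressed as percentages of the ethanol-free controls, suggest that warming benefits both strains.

Test the diluent before calling trehalose dispensable. PBS can kill trehalose-deficient Candida, apparently by hypoosmotic shock, and other yeasts need checking. Percentages need not remove this error: measured survival equals true survival × d(stressed)/d(unstressed), where d is the fraction surviving dilution. If warming changes that ratio, it can mimic protection.

Hold samples of every strain and treatment in PBS, growth medium and 1 M sorbitol for 20 minutes, then plate. Divide each count by the growth-medium count. If PBS loses cells, repeat the experiment with sorbitol throughout, provided it recovers them well.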